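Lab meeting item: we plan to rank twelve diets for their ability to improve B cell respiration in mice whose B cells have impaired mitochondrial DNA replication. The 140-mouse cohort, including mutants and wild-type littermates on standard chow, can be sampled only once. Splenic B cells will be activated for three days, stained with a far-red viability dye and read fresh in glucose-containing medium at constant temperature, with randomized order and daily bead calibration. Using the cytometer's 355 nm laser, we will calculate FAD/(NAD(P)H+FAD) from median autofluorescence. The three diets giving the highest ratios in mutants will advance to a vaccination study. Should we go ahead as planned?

The ranking assumes that a higher ratio means better respiration. Impaired electron transport tends to accumulate NADH and reduce flavins, so rescue could indeed raise it. Fresh reading, constant temperature, randomization and beads handle most drift, and the far-red dye excludes dead cells with little spectral interference.

Before measurement, however, the cells spend three days in a common medium. Diet-derived fuels wash away, leaving only durable effects, and the most impaired cells may die or fail to become blasts. The median then partly reflects which cells remain. Glucose also lets survivors reoxidize cytosolic NADH through lactate production, so poor respiration need not produce a large redox shift.

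At the cytometer, 355 nm light excites both NAD(P)H and flavins. The broad NAD(P)H emission extends well into the green flavin channel and can dominate it. If the green signal is mostly a fixed fraction of the blue, the ratio becomes nearly constant, with the remaining variation driven by background and cell brightness. Small, dim, poorly activated cells could then score highest. Bead calibration would reproduce this error faithfully. Even a clean flavin signal would leave an ambiguity, since a depleted NAD(P)H pool raises the ratio without any increase in oxygen consumption. The chow controls might expose these problems, but only once the cohort had been spent.

As planned, the screen carries a substantial risk of advancing diets that do not improve respiration, so the cohort should not yet be sampled. Flavin excitation should move to 488 nm, which does not excite NAD(P)H. The revised ratio should then be checked against oxygen consumption in day-three cultures from a few spare mutant and wild-type mice, including inhibitor and uncoupler controls. It should rank the diets only if it separates the genotypes and tracks respiration; otherwise, oxygen consumption per live cell should decide.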